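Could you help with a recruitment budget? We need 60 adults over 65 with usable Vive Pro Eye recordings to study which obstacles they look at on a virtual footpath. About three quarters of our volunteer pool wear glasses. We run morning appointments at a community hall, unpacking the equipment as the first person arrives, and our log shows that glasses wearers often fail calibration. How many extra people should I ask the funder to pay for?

The usual calculation divides 60 by the fraction who have given usable data so far, but that treats every failure as permanent. Glasses can shove the headset's lower rubber flaps over its infrared illuminators without the wearer noticing, and a freshly unpacked headset may fog. You could be paying to replace trackable people while skewing your sample against glasses wearers.

Fix the fitting before estimating attrition. Arrive early and warm the headset until all lenses stay clear when worn. Fold the flaps down, away from the lenses, and check that they stay down as the frames go in. Calibrate with glasses on. If that fails, remove, recheck, and refit, then try personal contact lenses if available.

Pilot this routine on a representative group, including people who failed before, because its benefit has not been formally measured. Validate each eye on known targets, since glasses still worsen accuracy and precision. Let p be the fraction whose gaze can distinguish your obstacles, and budget for 60/p people, rounded up, with a margin for uncertainty in p.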